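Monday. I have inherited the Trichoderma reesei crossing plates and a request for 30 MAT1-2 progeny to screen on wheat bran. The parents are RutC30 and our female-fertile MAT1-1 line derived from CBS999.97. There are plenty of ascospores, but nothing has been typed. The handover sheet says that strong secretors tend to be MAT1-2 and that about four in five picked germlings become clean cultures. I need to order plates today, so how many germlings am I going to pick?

I should budget for about 245 germlings, on the expectation that only around a quarter of the viable progeny will be MAT1-2.

The pedigree is my reason. RutC30 went through repeated mutagenesis and carries chromosome rearrangements, so I cannot take 1:1 on trust. I only ever see spores that germinate and survive purification, and picking at random will not bring back the others. Sixty isolates would probably give me about half my target. The remark about strong secretors does not rescue this, because MAT1-2 can be enriched among them and still be a minority, even within that group.

First I need the fraction p among unselected progeny. A quarter is a fair start for these parents, but it rests on one pair, and spore death is an unproven explanation. I will type my first 80 isolates as a pilot, regardless of secretion, and revise p. If time rules that out, I will keep a pessimistic budget and freeze spare ascospores.

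Next comes the arithmetic. For k = 30, the average requirement is k/p = 120 isolates. For about 95% assurance, I need the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5, which is 154. I will repeat this with the pilot's lower confidence limit. Using 0.20 as a stand-in gives 194, and dividing by our establishment rate of 0.8 gives 243 germlings.

At the bench, I will spread about 30 ascospores per water-agar plate, where stray conidia barely develop, and incubate at 30°C for at least 48 hours. I will take every germling from each plate I use, so that I do not add a preference for fast growers.

Finally, I will type the purified isolates against fertile testers of both mating types and compare the MAT1-2 fraction and its binomial interval with my planning value before anyone reuses that value.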